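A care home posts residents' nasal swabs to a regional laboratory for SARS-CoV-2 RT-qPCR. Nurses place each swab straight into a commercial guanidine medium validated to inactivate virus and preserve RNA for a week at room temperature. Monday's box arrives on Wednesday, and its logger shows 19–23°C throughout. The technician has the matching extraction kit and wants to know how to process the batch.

1. When does an unrefrigerated journey threaten swab RNA?

It does so when nasal RNases remain active, as in Hanks-based medium. Collecting into water already containing proteinase K then offers protection and permits heating before opening.

2. Does that concern apply to this box?

No. The guanidine medium suppressed RNases and inactivated virus from collection onward, and the journey stayed within its validated limits.

3. What should the technician do?

The technician should extract according to the kit, run the usual controls and report normally. The collection tubes need no change.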